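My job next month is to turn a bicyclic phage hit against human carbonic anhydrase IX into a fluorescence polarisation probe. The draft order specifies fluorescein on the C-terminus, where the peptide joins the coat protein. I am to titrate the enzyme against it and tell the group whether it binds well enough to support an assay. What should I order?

One conjugate won't settle this. A nanomolar binder can read as micromolar with fluorescein on its phage-fused end, yet bind tightly when labelled at the other. That knowledge rests on one peptide binding E. coli PBP3, so I can't predict which end mine will prefer. I'll titrate both terminal conjugates side by side and use the tighter one. Should both disappoint, I'll measure the dye-free peptide by surface plasmon resonance and abandon it only if that is weak too. I'm ordering three forms: N-labelled, C-labelled and unlabelled.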